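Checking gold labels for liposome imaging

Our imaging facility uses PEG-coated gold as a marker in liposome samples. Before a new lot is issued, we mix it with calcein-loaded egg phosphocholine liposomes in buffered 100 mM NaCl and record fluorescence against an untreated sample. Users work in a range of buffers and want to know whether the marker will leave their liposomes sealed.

The acceptance test contains salt, which some users' samples lack. Citrate-stabilised gold makes phosphocholine vesicles leak in saline but barely at all in low salt, and an untreated blank cannot expose that joint effect. Whether PEG-coated gold behaves similarly needs its own test.

1. Exchange one liposome batch into buffered sucrose by size exclusion, removing free dye and external salt.
2. Prepare NaCl and sucrose media with the same dilute buffer and pH. Match both to the measured internal osmolarity to avoid osmotic stress.
3. Follow fluorescence in both, with and without marker, at one particle-to-lipid ratio. This is the comparison that reveals salt dependence.
4. Add Triton to define complete release. Calculate 100 × (F − Fblank)/(FTriton − Fblank) with the corresponding medium's blank.
5. Repeat without either osmolyte, including an osmotic blank, because sucrose might protect membranes.
6. Label the lot with its result in each medium, since a verdict in one may not transfer. Check shape by electron microscopy too, because sealed liposomes can still be deformed.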